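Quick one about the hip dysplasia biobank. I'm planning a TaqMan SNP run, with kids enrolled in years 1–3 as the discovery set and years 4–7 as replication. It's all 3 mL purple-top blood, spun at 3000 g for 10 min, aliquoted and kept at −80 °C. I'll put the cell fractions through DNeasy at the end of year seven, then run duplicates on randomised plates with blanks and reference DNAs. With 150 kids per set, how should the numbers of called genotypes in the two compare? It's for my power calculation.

The first thing I notice is that storage time tracks the two sets: discovery samples will have been frozen for about four to seven years, and replication samples for up to four. To lose calls, though, the older DNA would have to be so damaged that a few nanograms no longer supplied intact targets of roughly 100 bases. At −80 °C, hydrolysis and nuclease activity are negligible over that span, and the EDTA in a purple-top tube adds protection by binding the metals that many nucleases need. Freezing ruptures cells, but DNeasy lyses them anyway.

Next I wonder what gets carried into the PCR. EDTA can also take magnesium from the polymerase, and haem from thawed red cells inhibits amplification and quenches fluorescence. Either would have to survive the column washes in quantity, which is unlikely at the recommended input. Both sets also share the tube type and extraction, so neither is singled out.

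Then there's the spin, which concentrates the white cells in the buffy coat, so aliquots from an unmixed cell fraction could differ in DNA content. But children's blood holds roughly tens of micrograms of DNA per millilitre, and a reaction needs only about 10 ng. An aliquot would have to be almost free of white cells to fail, and losses to the plastic are trivial on that scale. I'd expect varying yields, which normalising the DNA input will handle.

So I'd plan on essentially equal numbers of called genotypes in the two sets, with no storage penalty for discovery. At a rough call rate of 98–99%, that is about 147–149 children per SNP in each, with chance differences of a few either way. I'd use 147 per set for the power calculation, or 142 for a conservative 95% case.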